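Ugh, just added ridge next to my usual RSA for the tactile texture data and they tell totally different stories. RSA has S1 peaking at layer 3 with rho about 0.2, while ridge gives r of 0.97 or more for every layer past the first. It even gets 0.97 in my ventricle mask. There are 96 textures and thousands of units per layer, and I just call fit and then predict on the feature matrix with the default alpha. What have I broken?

You're scoring ridge on the data it was trained on. With thousands of features and only 96 textures, it can fit almost anything, including ventricle noise. The default penalty is far too weak to stop that, so the 0.97 tells you nothing about S1.

- Score only held-out textures. Use eight outer folds, training on 84 and testing on 12, and keep all repeats of a texture together. Use the same folds for every layer.
- Tune alpha within each training set. In scikit-learn, use RidgeCV with alphas=np.logspace(-1, 7, 17) and alpha_per_target=True, widening the range if responsive voxels hit its edges.
- Put StandardScaler and any PCA in a Pipeline with the ridge, so they only see training data.
- Correlate predicted and observed responses per voxel within each fold, then average. Pooling predictions across folds can bias weak correlations negative.

Rerun the ventricle mask and shuffled texture labels, which should both give about zero. If the ventricles stay high, look for run or motion effects tied to texture order, and hold out whole runs too.

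Expect much smaller S1 scores. Your RSA fits no weights, so this bug doesn't touch it. The corrected ridge may still peak at another layer because it reweights features. If so, check whether each method's peak repeats across independent halves of your data, and if both do, report each layer with its method. If ridge is too noisy with 96 textures, keep RSA as your main analysis.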